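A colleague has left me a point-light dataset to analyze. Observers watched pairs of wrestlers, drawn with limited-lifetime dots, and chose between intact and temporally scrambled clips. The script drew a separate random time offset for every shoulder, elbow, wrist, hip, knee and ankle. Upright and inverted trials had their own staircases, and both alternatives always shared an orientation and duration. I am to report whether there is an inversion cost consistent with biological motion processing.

Before fitting anything, I should ask whether these stimuli could hide an inversion cost. That happens when scrambling moves each limb as one piece. The altered figure keeps its natural limb movements and probably still looks human, so thresholds come out about equal in both orientations.

Here, though, every joint had its own offset. A wrist was already out of step with its elbow, and an ankle with its knee, so that concern does not apply. Reusing a set of offsets across limbs would help in matching a whole-limb control, but my question does not require that comparison.

I will do the ordinary analysis. For each observer, I will fit accuracy against scrambling strength in each orientation, read off the 75 percent correct thresholds, and divide inverted by upright. Then I will summarize the ratios with a confidence interval. If they are reliably above one, I will report an inversion cost with its usual interpretation. If they are not, I cannot blame preserved limbs.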